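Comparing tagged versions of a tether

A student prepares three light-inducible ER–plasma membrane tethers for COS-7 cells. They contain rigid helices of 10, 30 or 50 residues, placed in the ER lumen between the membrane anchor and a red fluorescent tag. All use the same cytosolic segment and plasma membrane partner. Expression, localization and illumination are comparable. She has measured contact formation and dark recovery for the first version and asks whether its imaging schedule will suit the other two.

Helix length matters when the helix helps span the gap between the membranes. Lengthening such a spacer makes contacts appear sooner, spread further, disperse more slowly and leave a higher residual.

Here the added residues lie inside the ER, so the bridge across the cytosol has the same reach in every version. The student should expect similar kinetics and use her existing schedule for all three. She can measure contact area, fit its rise and decay, and report half-times as ln2/k in the ordinary way. The longest helix calls for no extra recovery allowance.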